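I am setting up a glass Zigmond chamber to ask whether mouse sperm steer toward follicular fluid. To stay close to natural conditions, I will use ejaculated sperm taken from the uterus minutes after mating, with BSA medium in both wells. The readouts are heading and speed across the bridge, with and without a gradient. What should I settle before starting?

Make sure the cells can travel. Most freshly ejaculated mouse sperm get pinned to glass by their heads regardless of BSA, which would obscure steering and depress speed. Try drying a thin film of 0.5–1% agarose in water onto both bridge and coverslip, then rehydrating it with warm medium. Since success is not assured, run one fresh ejaculate with and without the film, counting motionless heads with beating tails. Epididymal sperm are not sticky enough for this test. Begin gradients once only about a tenth or fewer are pinned and beating is unimpaired.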